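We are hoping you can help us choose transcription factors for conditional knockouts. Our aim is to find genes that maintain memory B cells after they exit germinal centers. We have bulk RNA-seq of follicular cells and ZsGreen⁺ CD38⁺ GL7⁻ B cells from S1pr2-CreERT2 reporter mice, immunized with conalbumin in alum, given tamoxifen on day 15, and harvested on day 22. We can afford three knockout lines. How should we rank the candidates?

Fix the input before ranking anything. At early and late times alike, your driver labels activated cells that form memory outside germinal centers (GCs). They could be half your sample and differ in hundreds of genes, so your best hits might belong to them.

1. Cross in Vav-tTA and Col1a1-tetO-H2B-mCherry to track divisions by mCherry dilution.
2. Start doxycycline on day 12 with a 2 mg intraperitoneal injection, then six days at 1 g/L in water with 5% sucrose. Label on day 15 and harvest on day 22.
3. Split green memory into mCherry-high and mCherry-low fractions, matching them to the same mouse's follicular and GC cells, respectively. Omit isotype gates, which cost over half the GC progeny, and bait, which can select for contaminants.
4. Because other groups report mixed results, validate the split yourself. Low cells should show more somatic mutation, CD80, and PD-L2.
5. Sequence both fractions and follicular cells, pairing samples by mouse. Prioritize factors consistently elevated in the low fraction, remembering that it is predominantly, though not purely, GC-derived.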